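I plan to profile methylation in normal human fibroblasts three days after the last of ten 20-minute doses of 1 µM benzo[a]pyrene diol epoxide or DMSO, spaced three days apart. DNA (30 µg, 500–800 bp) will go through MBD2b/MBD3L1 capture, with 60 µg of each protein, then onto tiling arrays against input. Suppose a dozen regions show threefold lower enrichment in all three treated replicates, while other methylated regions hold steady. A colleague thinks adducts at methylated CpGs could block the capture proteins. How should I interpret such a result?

Your colleague's mechanism is chemically reasonable, since this epoxide favours guanines at methylated CpGs and a bulky adduct could disturb binding at that site. The question is whether there could be enough adducts to matter.

As a rough estimate, a micromolar pulse leaves one adduct per 10,000 to 100,000 nucleotides. Your fragments contain 1,000 to 1,600 nucleotides across both strands, so most would have none even immediately after dosing. Normal fibroblasts then have three days after each dose to remove much of the damage by excision repair, which limits accumulation.

A threefold drop would require about two thirds of a region's normally captured fragments to escape. Yet a well-captured fragment carries several methylated CpGs, and one adduct would leave the others available to proteins that you are supplying in large molar excess. Even allowing for hotspots, you would need multiple persistent adducts on most copies of those dozen regions, while other methylated regions, which are also favoured targets, escaped. That is implausible at this dose, and the steady signal elsewhere also argues against a general loss of capture.

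I would interpret the result as reproducible, region-specific loss of methylation after treatment. Hybridising against each sample's input accounts for copy-number differences. Enrichment is not linear with methylation, so report threefold lower enrichment and use routine bisulfite sequencing of those regions to establish which CpGs changed and by how much.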